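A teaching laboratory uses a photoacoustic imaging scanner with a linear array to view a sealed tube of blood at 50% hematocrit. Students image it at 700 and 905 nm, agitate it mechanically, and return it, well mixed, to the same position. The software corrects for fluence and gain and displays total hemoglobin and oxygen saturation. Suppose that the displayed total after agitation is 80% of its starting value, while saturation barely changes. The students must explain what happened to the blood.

**1. Has a fifth of the hemoglobin disappeared?**

No, the tube was sealed, and an independent assay can confirm that the total is conserved. The likely explanation is ruptured cells. In concentrated blood, near-infrared amplitude declines with lysis even though freed hemoglobin still absorbs, so the displayed total behaves like a measure of intact cells. Saturation changes little because it depends on a ratio of amplitudes that fall together.

**2. What can be calculated from the decline?**

With starting total T0 and final total T, the lysed fraction is approximately 1 − T/T0 = 0.20. Intact hematocrit is approximately 50% × 0.80 = 40%. The first scan is essential, because undamaged blood at 40% hematocrit could give much the same reading.

**3. What is needed before reporting those figures?**

The relation has been tested very little across instruments, so this scanner needs its own calibration. Blend untreated blood from the same donor with its fully lysed, clarified counterpart to cover 0–30% lysis. Image the blends identically, fit estimated against known lysis, and use the fit to correct the 0.20.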